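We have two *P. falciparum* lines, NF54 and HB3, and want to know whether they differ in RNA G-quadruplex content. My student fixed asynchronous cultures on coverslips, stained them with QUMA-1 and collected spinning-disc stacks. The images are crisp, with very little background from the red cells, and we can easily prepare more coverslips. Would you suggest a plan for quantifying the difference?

Most people would draw around each parasite, total its fluorescence and compare the lines, trusting the dye's RNA selectivity in human cells. In fixed *P. falciparum*, though, much of that light appears to be nuclear and DNase-sensitive, and just part is RNase-sensitive. Even crisp images will give inflated RNA estimates, and a culture with more mature parasites may look brighter because it has more DNA. The error seems substantial, but the evidence is scant and qualitative, so you must assess it in each line.

1. **Set up the digests, which matter most.** Incubate sister coverslips, fixed and permeabilised, with either DNase (about 0.12 U/µl) or RNases A and T1 for one hour at 37°C. Include buffer-only, double-digested and unstained coverslips.
2. **Stain them together.** Use 1 µM QUMA-1 and DAPI, and hold acquisition settings constant. DAPI shows where nuclei lie. If they remain bright after DNase, repeat the digestion.
3. **Compare like with like.** Synchronise the cultures or classify parasites by stage. Where your stacks permit, record nuclear and cytoplasmic intensities individually.
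4. **Work out what each enzyme removes.** Calculate (B − D)/(B − U), where B is buffer-only intensity, D is digested intensity and U is unstained intensity. Regard the answer as approximate. Staining that outlasts both enzymes points to incomplete digestion or nonspecific binding.
5. **Compare the lines on the RNA component.** Only signal that is both vulnerable to RNase and resistant to DNase qualifies as candidate RNA quadruplexes. Your present stacks alone support no conclusion about their abundance.

For firmer evidence, run rG4-seq on DNase-treated, polyadenylated RNA, looking for reverse transcriptase stalls present in 150 mM potassium but absent in lithium. Keep any pyridostatin results separate, because that stabiliser greatly increases detections. Sequencing identifies RNA capable of folding, so it will still leave open how much is folded inside living parasites.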